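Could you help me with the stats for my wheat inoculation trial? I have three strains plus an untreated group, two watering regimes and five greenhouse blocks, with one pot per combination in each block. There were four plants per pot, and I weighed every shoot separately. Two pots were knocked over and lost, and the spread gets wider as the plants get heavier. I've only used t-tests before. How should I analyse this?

Use a two-way ANOVA with blocks, on the log of mean shoot weight per pot. Plants sharing a pot aren't independent, so average them first, giving 38 values. Taking logs usually evens out spread that grows with weight.

Make a spreadsheet with one row per pot and columns for block, strain (including untreated), water and weight. Leave out the two lost pots, but keep the rest of their blocks. Then, in R:

- Import the data as d and make block, strain and water factors, with untreated as the first strain level. Otherwise, blocks numbered 1 to 5 get treated as a measurement.
- Fit the model with `m <- lm(log(weight) ~ block + strain * water, data = d)`. You should have 26 residual degrees of freedom.
- Run `plot(m)`, looking for an even band of residuals and a roughly straight Q-Q plot.
- Install the car and emmeans packages, then run `car::Anova(m, type = 2)`. With missing pots, R's default ANOVA depends on the order of the terms.
- Compare each strain with untreated using `emmeans::emmeans(m, trt.vs.ctrl ~ strain | water, type = "response")`. These are essentially t-tests with a pooled error and a Dunnett-style adjustment for multiple comparisons.

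Read the strain by water interaction first, as it tests whether the proportional benefit of inoculation depends on watering. If it does, report each regime separately. If there is little sign of that, remove `| water` to average across regimes and gain precision. To compare the strains with each other too, replace `trt.vs.ctrl` with `pairwise` for Tukey tests.

The comparisons come out as ratios, so 1.20 means shoots 20% heavier than untreated. Report these with 95% confidence intervals (add `infer = TRUE`), because with four or five pots per combination, a nonsignificant result can still hide a useful effect. For your figure, show individual pots alongside the back-transformed means, and mention the two losses in your methods.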